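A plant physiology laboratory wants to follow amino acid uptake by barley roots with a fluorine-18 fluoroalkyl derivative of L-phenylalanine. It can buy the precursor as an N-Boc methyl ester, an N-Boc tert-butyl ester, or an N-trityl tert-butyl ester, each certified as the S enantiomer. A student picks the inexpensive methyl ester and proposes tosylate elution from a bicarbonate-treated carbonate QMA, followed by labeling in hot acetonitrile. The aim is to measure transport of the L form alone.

**1. Choosing the precursor has the greatest effect. Which should the student buy?**

The student should buy the N-trityl tert-butyl ester. Its alpha proton is probably better shielded from base, and such precursors can survive even hydroxide with their configuration intact. The Boc tert-butyl ester should give mostly L product, while the methyl ester could give the roots nearly half D.

**2. Why would the proposed elution fail to rescue the cheaper compound?**

Tosylate releases the resin's basic anions into the reaction, so it improves little on hydroxide. Bicarbonate treatment gives a more alkaline eluate than water does. A 46 mg cartridge should simply receive 2 mL of water.

**3. How can the student verify the choice?**

The student should separate a racemic standard by chiral HPLC, then compare precursor and tracer using ee = 100 × (S − R)/(S + R), where S and R are peak areas. This is necessary because the ranking is a rough guide drawn from tyrosine derivatives, and aqueous pH does not establish what conditioning does to ee.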